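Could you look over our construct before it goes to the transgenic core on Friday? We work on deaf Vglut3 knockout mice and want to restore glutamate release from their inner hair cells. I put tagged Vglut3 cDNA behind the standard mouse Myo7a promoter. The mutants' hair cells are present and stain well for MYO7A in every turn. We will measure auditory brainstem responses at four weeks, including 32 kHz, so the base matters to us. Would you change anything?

Keep the promoter and submit the construct. I would replace it if your rescue depended on basal outer hair cells, since it mirrors the canonical Myo7a isoform and those cells make little or none of that form. Your protein is needed in inner hair cells, where the canonical form dominates and the promoter works well. Testing high frequencies does not change that target. As with any new line, check the tag in inner hair cells of all three turns at four weeks, then run your hearing tests as planned.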